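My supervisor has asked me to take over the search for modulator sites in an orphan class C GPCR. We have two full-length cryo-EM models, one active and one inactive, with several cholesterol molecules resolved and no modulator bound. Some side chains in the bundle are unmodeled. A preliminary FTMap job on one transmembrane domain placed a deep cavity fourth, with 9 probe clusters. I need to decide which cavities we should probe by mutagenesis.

Nine clusters is no reason to give up on this cavity. Sixteen signals druggability in soluble proteins, but using it on interior GPCR sites could cost me more than a third of the real ones. No smaller cutoff is established, so I'll go by ranking.

First I need clean seven-helix domains with their side chains restored. Each gets an FTMap run and an FTSite run, and a pocket advances if it makes the first three in any of those four results. Where a cavity holds several hot spots within about 5 Å, I'll combine their counts and reorder before rejecting it, though support for that is anecdotal. I'll also mark anything overlapping cholesterol.

Deep class C pockets can fall to around fourth through sixth, so calibration matters here. I'll strip the modulators from solved relatives, map them, and look for hot spots within 5 Å of each ligand. If three ranks miss those sites, I'll extend the limit.

Our modulator-free models may hide pockets, and neither program can rule out binding on the membrane-facing surface.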